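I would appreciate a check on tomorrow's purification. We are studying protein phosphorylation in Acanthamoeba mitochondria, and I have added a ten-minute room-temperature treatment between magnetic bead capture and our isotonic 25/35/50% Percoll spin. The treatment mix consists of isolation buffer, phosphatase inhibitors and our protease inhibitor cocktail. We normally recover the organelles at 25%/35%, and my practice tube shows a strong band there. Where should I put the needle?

Put it at 25%/35%, as you normally do. A pretreatment becomes a concern when it digests surface proteins: proteinase K can leave mitochondria whole yet sink them to 35%/50%, most likely by cutting away lighter membranes tethered to them. Your mix contains inhibitors and no added protease, so those attachments should remain, and microbeads do not change the collection point.

Aspirate roughly 2 mL, dilute it with 12 mL of cold isotonic buffer containing your inhibitors, and sediment at 15,000 g for 10 minutes. Continue with your phosphorylation analysis.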